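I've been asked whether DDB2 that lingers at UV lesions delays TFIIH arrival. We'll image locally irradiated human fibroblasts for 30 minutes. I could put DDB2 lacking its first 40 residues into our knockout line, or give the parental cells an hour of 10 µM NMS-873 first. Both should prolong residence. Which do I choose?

The drug is quicker, but it halts clearance throughout the cell before the response starts. Anything normally recycled by that clearance could be scarce when needed.

Here that means ubiquitin, which XPC also receives after UV. If TFIIH recruitment fell, I might blame lingering DDB2 for the effects of poorly modified XPC.

Like proteasome inhibition, prior p97 inhibition can suppress induced ubiquitylation even as DDB2 accumulates, probably by draining free ubiquitin. So I'll use the ubiquitylation-deficient deletion beside a wild-type rescue, confirming that it still assembles its ligase and supports XPC ubiquitylation. Since labs disagree about the suppression, I'll also give mutant cells drug or vehicle and blot XPC, with and without UV. Any further loss of recruitment there, with DDB2 unchanged, would expose the drug's other effects.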